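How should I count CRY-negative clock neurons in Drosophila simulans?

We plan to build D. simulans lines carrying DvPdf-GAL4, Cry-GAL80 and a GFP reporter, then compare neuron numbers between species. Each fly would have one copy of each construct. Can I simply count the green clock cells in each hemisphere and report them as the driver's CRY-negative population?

Counting whatever stays green assumes complete subtraction, and that fails in D. melanogaster. There, one Cry-GAL80 copy clears DvPdf-GAL4 labeling from the fifth s-LNv and CRY-positive LNd but spares the PDF-positive s-LNvs, which are also considered CRY-positive.

Your species and new insertions could behave differently. Start by imaging your actual genotype against the driver alone, with PDF staining and shared, non-saturating settings. If PDF-positive s-LNvs remain green and you need them dark, try Pdf-GAL80 and reimage. Keep any green, PDF-positive s-LNvs out of your CRY-negative count.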